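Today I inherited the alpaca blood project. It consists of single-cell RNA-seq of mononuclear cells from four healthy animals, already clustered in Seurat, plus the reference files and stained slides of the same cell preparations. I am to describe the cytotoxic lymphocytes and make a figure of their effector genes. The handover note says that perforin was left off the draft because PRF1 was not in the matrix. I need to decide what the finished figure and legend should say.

I should examine the cytotoxic cluster's strongest markers, and check the proteins behind any odd names, before calling perforin undetected. Its counts could be sitting under a respectable but unrelated symbol. That appears to happen in the horse EquCab3.0 annotation, where mast cell tryptase is labelled RET. Searching for PRF1, combing through LOC entries or relaxing filters would never expose that kind of mistake, and descriptions only help if they are right.

First, I will locate the cells without perforin, using NKG7, KLRD1 and the granzymes.

Second, I will rank their markers by fold change and flag anything that seems out of place in a killer lymphocyte. I have no reason to expect RET itself here, and no evidence yet that the alpaca annotation is wrong.

Third comes the part that deserves most of my time. I will extract each flagged gene's protein from the reference used for counting, then align it with human perforin and with the protein its label claims. I want high homology along the whole length, around 550 residues, and perforin's MACPF and C2 domains. The equivalent test in horses looks for a protease of about 275 residues with its catalytic triad, where the label predicts a kinase of about 1,100.

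Fourth, I will run `FeaturePlot` and `VlnPlot` on any match, under its current symbol, to see whether it overlaps NKG7 and the granzymes.

Fifth, if protein and expression agree, my legend will read "perforin (annotated as [symbol])", give the annotation release, and say that the identity is inferred. I will correct the gene map before anyone converts orthologues or tests pathways. If nothing matches, I will leave the names alone and report that I could not identify perforin in this matrix.

Finally, I will compare broad cell proportions with the slides, because cluster sizes reflect what survived capture as well as what was there.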